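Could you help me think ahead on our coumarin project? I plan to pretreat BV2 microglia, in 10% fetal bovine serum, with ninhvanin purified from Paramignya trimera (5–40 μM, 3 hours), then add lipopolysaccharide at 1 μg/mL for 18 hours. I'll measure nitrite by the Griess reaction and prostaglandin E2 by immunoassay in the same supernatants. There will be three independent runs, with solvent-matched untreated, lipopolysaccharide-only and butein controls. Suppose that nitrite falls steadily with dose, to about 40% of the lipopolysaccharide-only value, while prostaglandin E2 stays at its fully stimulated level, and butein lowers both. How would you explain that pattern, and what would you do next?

My first question is whether the treated wells would contain as many working cells as the lipopolysaccharide-only wells, since solvent matching doesn't cancel compound toxicity. To explain the nitrite result, I would need to lose roughly 60% of the productive cells, which should pull prostaglandin E2 down in the same supernatants. Late damage after prostaglandin had accumulated, or a saturated immunoassay, could hide that, but butein shows that a fall is detectable. Toxicity seems an unlikely main cause.

The treated samples also contain ninhvanin, whereas the nitrite standards don't. Could it suppress the Griess signal? A simple coumarin absorbs mainly in the ultraviolet, far from 540 nm. A phenolic ring could consume nitrite in acid, but at 40 μM or less it would compete with millimolar sulfanilamide, so a 60% loss is implausible. Serum background is shared across wells, and I would subtract it using complete medium.

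I would therefore read the pattern as preferential suppression of the nitric oxide pathway, through less inducible nitric oxide synthase (iNOS) or lower enzyme activity, with prostaglandin production spared. A general block of lipopolysaccharide signalling fits poorly. Next I would measure iNOS and COX-2 mRNA and protein across the doses, alongside routine viability and nitrite spike-recovery checks. Reduced iNOS with unchanged COX-2 would indicate selective control of expression. If iNOS is unchanged, I would add ninhvanin in fresh medium after induction, with 1400W as a comparator, to test for enzyme inhibition, and use a cell-free nitric oxide donor to distinguish scavenging.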